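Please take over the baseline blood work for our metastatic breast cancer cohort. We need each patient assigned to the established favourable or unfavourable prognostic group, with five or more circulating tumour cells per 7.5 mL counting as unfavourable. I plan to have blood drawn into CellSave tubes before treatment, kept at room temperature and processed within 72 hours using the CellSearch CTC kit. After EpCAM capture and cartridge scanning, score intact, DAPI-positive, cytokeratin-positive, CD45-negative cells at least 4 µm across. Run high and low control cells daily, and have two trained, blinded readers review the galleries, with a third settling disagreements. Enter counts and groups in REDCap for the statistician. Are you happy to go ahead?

Daily control cells can be recovered perfectly while a patient's own tumour cells escape capture. Cells with little EpCAM or cytokeratin, including those with mesenchymal features, may be missed, leaving some patients with aggressive disease below the threshold. That would be serious if the aim were to count every circulating tumour cell. Here, however, the aim is to assign established prognostic groups, which were defined in metastatic breast cancer using this same capture method and cell definition. Broadening capture would produce counts to which the cutoff of five no longer necessarily applies.

Deterioration before processing is another loss that instrument controls would miss. CellSave tubes contain a preservative intended to hold samples for up to 96 hours at room temperature, so the 72-hour limit leaves a reasonable margin. Drawing blood before treatment also avoids counts being lowered by the new therapy and matches the intended baseline use.

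False positives could arise from leukocytes, debris or occasional non-malignant epithelial cells. Requiring an intact, nucleated, cytokeratin-positive, CD45-negative cell of at least 4 µm excludes most of the first two, while benign epithelial cells seldom reach five per tube. Ambiguous images matter most near the boundary, where two readers and an adjudicator provide suitable protection. Sampling variation can still turn a count of four into five, but that uncertainty belongs to the established test and does not justify a different rule.

The remaining risk of misassignment appears small and largely confined to borderline counts. Because the population, tube, timing, platform and scoring all match the intended use of the assay, confidence in the grouping is high. Go ahead as planned.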